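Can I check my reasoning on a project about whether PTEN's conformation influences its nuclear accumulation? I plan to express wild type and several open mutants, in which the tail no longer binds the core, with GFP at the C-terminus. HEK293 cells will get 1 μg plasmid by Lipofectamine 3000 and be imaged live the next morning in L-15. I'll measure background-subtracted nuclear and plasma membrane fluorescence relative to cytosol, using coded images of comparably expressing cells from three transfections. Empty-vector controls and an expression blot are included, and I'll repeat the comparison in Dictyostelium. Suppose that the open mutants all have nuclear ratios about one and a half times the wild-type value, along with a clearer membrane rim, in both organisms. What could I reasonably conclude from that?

Let's list what differs between the constructs besides conformation. GFP sits beside the regulatory tail and masks the terminal PDZ-binding motif, so it could shift localization. However, every construct carries it. To create our result, it would have to affect several different open mutants selectively, and do so in two organisms with very different binding partners. It could plausibly shift absolute ratios, but is unlikely to produce the ranking.

Open PTEN also tends to be less stable, so could the mutants release more free GFP, which enters nuclei readily? If we take rough nuclear ratios of 0.6 for wild type and 1.2 for GFP, reaching 0.9 would need about half the cytosolic signal to be free GFP. Our blot, probed for GFP, would make that obvious, and free GFP would not give a sharper rim.

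Then we have the shared denominator. Membrane recruitment lowers cytosolic fluorescence, which might inflate the nuclear ratio. But the cytosol would have to fall by a third while the nucleus stayed unchanged. With overnight expression and continuing exchange, membrane binding should draw on both soluble pools, so this largely cancels.

We can reasonably conclude that mutations which open PTEN increase its nuclear accumulation relative to cytosol, by about 50%, and increase its membrane association. Agreement across mutants and organisms supports your interpretation that the closed, tail-bound state restrains both. These steady-state measurements leave open whether the nuclear gain comes from faster import, slower export or greater retention.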